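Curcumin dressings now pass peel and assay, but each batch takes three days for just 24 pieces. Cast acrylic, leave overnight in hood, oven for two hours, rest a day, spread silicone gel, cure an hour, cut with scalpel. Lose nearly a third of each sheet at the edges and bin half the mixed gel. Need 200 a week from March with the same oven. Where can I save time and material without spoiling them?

I'd go after the rest day first, then cast more per batch. The oven only works three hours in those three days, so waiting is your main cost. Split one sheet, coating half as soon as it cools and half after the usual rest. If they match, try 30 to 60 minutes in the hood instead of overnight, extending it if bubbles appear. Keep the oven settings, and compare gel cure, peel, assay and residual solvent, repeating peel a week later. Aim for under 1% solvent before coating, as more can hinder the gel's cure.

Cast wider, longer sheets sized to a whole number of dressings, so the edges take a smaller share. A level bed and side guides help, and weighing discs across the width shows how much really needs trimming. Replace the scalpel with a steel rule die, or a template and rotary cutter.

Mix only the gel you need: coated area times coat weight, plus 15%. Keep your present coat weight, since gel at around 10 mg/cm² or less may cure poorly on acrylic and detach. A twin cartridge with a static mixer is better if it is setting before you can spread it.

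Aim for three batches of 75 a week to allow for rejects. Cutting edge loss to 15% turns your 24 pieces into about 30, so each batch needs two and a half times your present area. Add a rack, checking shelf temperatures and that the oven is rated and vented for the extra solvent. If the waits prove necessary, start an overlapping batch daily, keeping waiting sheets dark because curcumin degrades in light.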